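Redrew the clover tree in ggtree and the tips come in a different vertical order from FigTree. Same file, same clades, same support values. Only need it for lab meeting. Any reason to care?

No, it's the same tree. Branches can rotate around any node without changing the relationships, and ggtree ladderizes by default while FigTree normally follows the file order. If you'd like the familiar layout for lab meeting, try ggtree(tree, ladderize = FALSE), adding scale_y_reverse() if it comes out upside down.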